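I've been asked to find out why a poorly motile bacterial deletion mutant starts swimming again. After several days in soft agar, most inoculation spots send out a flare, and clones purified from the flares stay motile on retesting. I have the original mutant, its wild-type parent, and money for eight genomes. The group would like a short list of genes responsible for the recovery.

My first thought is to sequence as many escapers as possible and take the gene they share. But that only tells me the gene was selected. An advancing edge rewards any faster spreader, and a few days is enough to acquire both a suppressor and a general improvement. If the improvements cluster in one gene while suppressors scatter across a pathway, I'll back the wrong gene.

What I need most, then, is wild type that has been through the same selection. I'll start independent colonies of both strains together, matching medium, temperature, lighting and duration. I'll purify all the edges alike, however ordinary the wild type looks.

The eight genomes will be the two unselected parents, four independent escapers and two independent wild-type edge isolates. I'll subtract each parent's variants from its descendants, remembering to look for large deletions. I should compare by gene, because the substitutions may differ. Anything hit in both backgrounds is probably an adaptation to the plates.

I mustn't discard the remaining single hits as passengers. I'll sort them by operon and pathway and ask which would oppose the defect. If the deletion leaves a response overactive, I expect broken activators.

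Are two controls enough? They might not be. The chance that n controls miss a gene mutated in a fraction f of selected wild-type lineages is (1 − f)^n, or one in four here if f is a half. I can cheaply sequence a doubtful gene in more wild-type edge isolates.

Evidence on how often this happens is thin, and a shared mutation could still help the rescue. I'll check whether escapers reverse the underlying defect, then rebuild candidate and adaptation, singly and together, in the unselected mutant. The adaptation also goes into wild type. I'll score spreading before fresh suppressors emerge. Until then, my list contains only candidates.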